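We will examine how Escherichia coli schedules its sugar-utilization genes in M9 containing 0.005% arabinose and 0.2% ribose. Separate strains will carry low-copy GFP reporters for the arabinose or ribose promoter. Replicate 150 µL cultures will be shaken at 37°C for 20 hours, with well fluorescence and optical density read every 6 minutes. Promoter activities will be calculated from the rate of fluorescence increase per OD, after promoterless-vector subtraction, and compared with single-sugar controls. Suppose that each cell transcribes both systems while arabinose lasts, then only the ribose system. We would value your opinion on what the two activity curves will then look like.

Your reader measures accumulated, mature GFP across the well. Stable GFP will remain after the arabinose promoter shuts off, but taking the rate of increase removes that history. Maturation and smoothing should blur the transition by minutes to tens of minutes with a fast-maturing variant, which is small against hours of growth.

The early signal deserves a look, because 0.005% arabinose supports only a rough 0.05 OD units at a 1 cm path, and less as read in your wells. Dividing by such small densities amplifies blank errors. However, induced sugar promoters are strong, and your promoterless subtraction handles autofluorescence, so I would expect noisy first points followed by a resolvable signal, provided the inoculum is dilute. If ribose transcription were actually absent then, its reporter would stay near background until arabinose ran out, which would look different.

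Two subpopulations, each expressing one system, could also produce overlapping curves. That limits what the plate alone proves about individual cells, but you have stipulated that each cell expresses both, so it does not change the prediction.

You should see both activities rise and overlap early. Arabinose activity will then fall towards baseline as that sugar runs out at low OD, while ribose activity continues, possibly rising towards its single-sugar level, through the remaining growth on fortyfold more sugar. It will decline as the culture enters stationary phase. Expect an early arabinose pulse within a much longer period of ribose activity, with little or no diauxic pause.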